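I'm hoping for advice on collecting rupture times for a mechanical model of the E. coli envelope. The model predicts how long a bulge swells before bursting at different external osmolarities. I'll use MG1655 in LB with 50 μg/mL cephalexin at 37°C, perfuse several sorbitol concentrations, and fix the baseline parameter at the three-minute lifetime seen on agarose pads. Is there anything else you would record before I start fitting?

Record a sorbitol-free baseline in your device, with identical flow, cephalexin and medium switching. Perfusion by itself makes these bulges last longer on average than on pads, so a three-minute baseline would push the device's effect into your osmotic parameters.

The probable cause is bulges detaching and persisting without growth, which your swelling model doesn't describe. Try scoring separation as its own event, and report the detached fraction per condition. That isn't known to recover pad timings, so fit the sorbitol effect against your perfused baseline.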